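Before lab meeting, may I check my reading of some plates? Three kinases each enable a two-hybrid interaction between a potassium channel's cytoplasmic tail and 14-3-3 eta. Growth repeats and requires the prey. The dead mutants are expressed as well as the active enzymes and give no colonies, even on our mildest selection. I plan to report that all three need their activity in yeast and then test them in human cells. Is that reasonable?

Yes, go ahead. These controls become ambiguous when a dead kinase still supports growth, because it may be bridging the partners and hiding a catalytic contribution. Your mutants are present and give no growth, so nothing is being masked that way.

Report the activity requirement and do your planned confirmation with active kinase, dead kinase and vector at comparable expression. Look for reproducible increases over both controls in phosphoprotein stain per unit of immunoprecipitated tail and in the share of input tail captured by 14-3-3 eta.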